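Dear Anika,

Finding most genes of a bile acid conversion pathway in stool DNA might persuade you that the pathway is there. In short bowel syndrome, several turn up even when its products are nearly absent. Other bacteria probably supply similar genes, so their agreement adds little.

Or consider Atoh1-CreERT2, a genetic switch used to label touch-sensing Merkel cells in mouse skin. In the palate it can light up mostly other cells, as a separate keratin stain reveals. In each case, a supposed signature has other owners. Now to your project.

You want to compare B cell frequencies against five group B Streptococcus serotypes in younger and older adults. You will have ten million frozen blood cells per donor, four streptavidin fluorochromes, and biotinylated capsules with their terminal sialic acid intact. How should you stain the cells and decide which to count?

You will be inferring what a cell is from what sticks to it, and anything sharing that stickiness gets counted too. Your probe corresponds to the genes or the switch, and the other owners are B cells that bind several serotypes, apparently through Siglec receptors for sialic acid. They could make either age group look better supplied with specific cells than it is.

Two colours of one probe can agree as emptily as those stool genes, because both carry the same sugar. A streptavidin decoy and a dump channel also leave these cells in.

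You needn't replace your marker, though, since you can reduce the unwanted binding. After surface staining, add anti-Siglec-9 at 10 µg/mL; 15–20 minutes on ice is a reasonable start. Then stain with all five probes together for 30 minutes on ice, giving each its own colour pair and leaving the sixth pair empty for background. Score a cell only if it has its serotype's two colours and neither of the others.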